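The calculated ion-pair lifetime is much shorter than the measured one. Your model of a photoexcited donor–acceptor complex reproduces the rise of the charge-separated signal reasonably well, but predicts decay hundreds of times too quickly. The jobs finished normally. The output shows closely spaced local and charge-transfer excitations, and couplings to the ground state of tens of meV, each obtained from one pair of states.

Suspect the recombination couplings first. Neighbouring excitations can leak into the off-diagonal charge element, and the wide ground-state gap amplifies the leak. Pairwise values can be inflated 30- to 100-fold even when the charge-transfer state looks clean. Separation couplings usually err by threefold or less in either direction, which would explain the reasonable rise time.

Recalculate with multistate fragment charge difference.

1. Put the ground state and all low-lying excitations, bright or dark, into one donor-minus-acceptor charge matrix.
2. Find its eigenvectors and separate the neutral set (eigenvalues near 0) from the charge-transfer sets (near ±2).
3. Rewrite the Hamiltonian in that basis and diagonalize within each set. The elements linking sets are the new couplings.
4. Include more states until recombination is stable, then rerun the kinetics.

This problem does not appear in every system, and reports conflict, so confirm it by comparing old and new couplings channel by channel. Never divide by a fixed factor. If the couplings hold, examine solvation, driving force and reorganization energy, which strongly affect inverted-region rates.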